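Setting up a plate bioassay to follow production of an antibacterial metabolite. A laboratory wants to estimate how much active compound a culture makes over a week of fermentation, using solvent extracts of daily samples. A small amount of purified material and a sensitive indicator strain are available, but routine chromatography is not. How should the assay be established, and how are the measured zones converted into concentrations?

Use an agar well diffusion assay, reading each extract against a curve made with the purified compound.

1. Seed molten agar at about 45 °C with roughly 10⁶ indicator cells per mL, pour to a uniform 4 mm depth and cut 6 mm wells.
2. Test a wide range of standard, then choose five twofold concentrations giving zones of about 12 to 25 mm.
3. Extract a fixed culture volume daily, dry it and store it frozen. Redissolve samples and standards in the same solvent. Check mycelium or cells as well as broth initially, and spike uninoculated medium to measure recovery.
4. Load 50 µL per well in triplicate, testing extracts at two dilutions. Include solvent and medium blanks, and put standards on every plate.
5. Allow one to two hours of cold diffusion, incubate overnight and average two perpendicular diameters.
6. Fit diameter = a + b × log₁₀(concentration), so that concentration = 10^((diameter − a)/b). Dilute and repeat anything above the standard range.
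7. Multiply by the dilution and by extract volume divided by culture volume, then divide by fractional recovery. For example, 40 µg/mL in 1 mL of extract from 10 mL of culture, at 80% recovery, means 5 µg/mL.

Report results as equivalents of the standard, since other active metabolites contribute. If the compound diffuses poorly, compare broth dilution endpoints with the standard instead.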